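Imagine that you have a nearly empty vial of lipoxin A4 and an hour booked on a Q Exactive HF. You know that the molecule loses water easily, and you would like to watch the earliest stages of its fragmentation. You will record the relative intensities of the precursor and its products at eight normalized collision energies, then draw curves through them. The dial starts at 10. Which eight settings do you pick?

Most people bunch them near 10, and risk measuring one spectrum repeatedly. On this machine, mediator curves often stay flat until about 18, and being fragile guarantees no exemption. That boundary is only a guide, so compare replicates at 10, 18 and 20. If the first two differ, add low points. If all three match, search higher. Otherwise, leave a single point down on the plateau and crowd its upper edge: 10, 18, 20, 22, 24, 27, 32, 40. Then believe your fitted curve only above that edge.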